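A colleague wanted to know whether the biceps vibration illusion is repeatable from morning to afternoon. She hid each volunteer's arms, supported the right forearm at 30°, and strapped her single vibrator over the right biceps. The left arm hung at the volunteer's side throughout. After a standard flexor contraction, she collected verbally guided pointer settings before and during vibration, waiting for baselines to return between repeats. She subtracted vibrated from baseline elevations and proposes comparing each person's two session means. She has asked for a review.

Go ahead with the paired comparison as proposed. Baseline minus vibrated elevation is the appropriate measure of apparent extension, and the design needs no additional conditions.

The opposite arm becomes a concern when both forearms lie parallel in front of the body and its biceps is vibrated too. The illusion then tends to be about a fifth smaller, even with a pointer, probably because the brain compares signals from aligned limbs. Here the left arm hung at the side and received no vibration in either session. There is no two-arm reduction to correct.

Average the repeats within each session, then subtract each volunteer's morning mean from the afternoon mean. Report the average difference with its confidence interval. Also show the spread of individual differences, since a group mean near zero can conceal poor repeatability.

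The standard contraction controls spindle history, and waiting for baseline recovery deals with lingering vibration effects. Describe those precautions and both arms' positions in the methods, and present the result as the repeatability of the right-arm illusion in this arrangement.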